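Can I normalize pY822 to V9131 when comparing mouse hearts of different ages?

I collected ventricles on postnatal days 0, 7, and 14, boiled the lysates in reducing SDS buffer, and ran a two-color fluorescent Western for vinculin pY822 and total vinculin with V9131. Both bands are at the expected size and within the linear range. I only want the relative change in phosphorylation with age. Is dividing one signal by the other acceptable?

A total antibody is a valid reference only if it can detect the modified protein in the preparation being measured. That condition fails in fixed sections of developing mouse heart, where V9131 and V4505 stain adhesions but miss the cytoplasmic puncta carrying most of the pY822 signal. The suspected, though unproven, reason is a conformation that hides their epitopes. In such sections, phospho-staining has to be located and validated independently.

Your samples were boiled in reducing SDS buffer. The protein has been unfolded and separated from its partners, so that concern does not apply, and ordinary normalization is right.

Subtract local background from each band, then divide pY822 by V9131 in the same lane. Divide each resulting ratio by the mean day 0 ratio on that membrane, and plot the values with each animal as a replicate. You should expect a decline toward day 14. Label the axis as relative phosphorylation, since two antibodies with different affinities and dyes do not give an absolute percentage.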